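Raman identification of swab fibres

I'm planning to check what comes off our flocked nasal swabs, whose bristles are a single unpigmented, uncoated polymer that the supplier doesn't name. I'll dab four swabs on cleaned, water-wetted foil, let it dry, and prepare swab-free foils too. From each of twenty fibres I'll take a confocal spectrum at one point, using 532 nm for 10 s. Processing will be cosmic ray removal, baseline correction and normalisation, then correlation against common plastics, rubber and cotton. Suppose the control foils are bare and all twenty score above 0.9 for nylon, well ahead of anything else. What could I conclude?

I'm comparing one tiny spot with a bulk reference, so I first ask whether that spot could be unrepresentative. It could in a coated, dyed or composite fibre, but these bristles are a single bare polymer. A speck of adhesive or dirt might spoil an occasional spectrum, but it would hardly give twenty strong nylon matches.

What else differs from the references? My fibres are drawn, have been wetted and lie on foil. Normalisation cancels overall brightness, but it won't cancel changes in relative band heights from orientation, crystallinity or moisture. Those could blur the distinction between nylon 6 and nylon 6,6, but they are far too small to turn polyester, polypropylene or cotton into nylon. The foil adds essentially no Raman bands.

Could the fibres have come from elsewhere? The control foils share the water, surface and drying, and they are bare, so stray fibres are an implausible source.

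I could conclude that these swabs shed nylon fibres when dabbed on wet foil, and that the bristles are nylon, meaning a polyamide. I would leave the exact grade open, and this test wouldn't tell me how much is shed in a nose.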